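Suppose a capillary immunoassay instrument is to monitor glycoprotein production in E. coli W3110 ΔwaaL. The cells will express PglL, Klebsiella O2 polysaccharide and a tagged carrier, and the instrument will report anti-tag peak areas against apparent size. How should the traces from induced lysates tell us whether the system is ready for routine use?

Attached sugar slows the carrier, splitting its signal into an unmodified area U and a slower area G, absent without PglL. For unsaturated traces, conversion is therefore G/(G + U).

Deleting waaL alone makes this fraction high in some systems, so measure it first. With PglL and O2, however, the host's leftover wbbH-wbbL genes suppress glycosylation, and removing them can lift conversion from roughly 0.1 to 0.9.

If G dominates, keep the host. If G is small despite confirmed O2 synthesis, delete wbbH-wbbL, compare conversion and yield per litre with the parent, and adopt the better strain.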